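Read hastily, a dead mutant of yeast respiratory complex I can seem active. The assay follows NADH oxidation, and a second enzyme, NDH2, can survive purification and oxidize NADH as well. A blank without enzyme misses it.

Gland RNA sequencing can similarly promote a scarce peptide. For unknown reasons, some transcripts gather most of their reads in an untranslated tail, which whole-transcript counts include. In each case, a sum is mistaken for one of its parts.

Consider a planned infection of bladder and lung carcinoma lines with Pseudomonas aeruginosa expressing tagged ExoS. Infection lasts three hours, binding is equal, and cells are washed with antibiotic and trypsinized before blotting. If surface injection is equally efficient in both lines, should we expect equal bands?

The band sums all protected protein, so any second protected source will inflate it. ExoS held or secreted by internalized bacteria is the counterpart of NDH2 activity or tail reads. Unequal bands are therefore quite possible, with the stronger probably in whichever line takes up more bacteria.

Lines that bind this mainly extracellular organism equally can differ severalfold in uptake, and the band can track that difference, although the evidence is correlative. Colony totals merge the two populations. Instead, label external bacteria on matched slides, fix, permeabilize and relabel all bacteria in another color. Count both classes in roughly 150 cells per condition, and attribute a band difference to injection only if uptake is similar or negligible.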